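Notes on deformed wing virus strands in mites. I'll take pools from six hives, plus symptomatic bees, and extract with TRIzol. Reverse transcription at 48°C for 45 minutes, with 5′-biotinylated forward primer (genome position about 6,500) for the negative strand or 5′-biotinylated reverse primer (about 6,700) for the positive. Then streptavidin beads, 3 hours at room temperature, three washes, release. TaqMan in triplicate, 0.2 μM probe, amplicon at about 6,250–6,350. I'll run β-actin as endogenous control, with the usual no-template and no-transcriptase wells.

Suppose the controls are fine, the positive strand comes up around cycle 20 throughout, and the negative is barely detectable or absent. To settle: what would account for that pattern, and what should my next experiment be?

I'll follow each strand from the mite to the Cq. TRIzol recovers both, although negative strand may remain in duplexes that prime poorly. That could cost sensitivity, but first I need to check where each cDNA goes.

The reverse primer binds positive strand at 6,700 and extends towards lower coordinates, through 6,350–6,250. Its biotinylated product is captured and contains my amplicon. The forward primer binds negative strand at 6,500 and extends towards higher coordinates, away from the amplicon. That cDNA is captured too, but contains nothing my TaqMan assay can amplify. The relevant stretch stays behind as uncopied RNA, so the loss is essentially total. Neither β-actin nor my blanks would reveal it.

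Where would a trace signal come from? With positive strand at cycle 20, a little self-primed, unbiotinylated cDNA surviving three washes would suffice. Carryover equivalent to 0.01% of that signal would appear at roughly cycle 33.

So primer placement accounts for the pattern, and I can conclude nothing about replication in mites. The missing signal in symptomatic bees, where virus should be replicating, supports this. Next I'll move the biotinylated forward primer upstream of the amplicon, to about 6,150–6,200, or retest my existing cDNAs with an amplicon between 6,500 and 6,700. I'll validate with short synthetic transcripts of each strand, including negative strand diluted into excess positive, and positive alone. Then I'll rerun heat-denatured RNA with a no-primer reverse transcription control, requiring a clear negative-strand signal from the symptomatic bees before interpreting the mites.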